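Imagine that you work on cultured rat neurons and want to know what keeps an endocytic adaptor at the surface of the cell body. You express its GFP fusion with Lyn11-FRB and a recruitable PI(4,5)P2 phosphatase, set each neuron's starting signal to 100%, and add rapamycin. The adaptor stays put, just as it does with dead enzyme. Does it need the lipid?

First, image neurons that never received Lyn11-FRB. Divide mean membrane intensity by the sum of membrane and cytosolic means, and compare that fraction, unscaled, with anchor-bearing neurons at similar adaptor expression. The anchor alone may have removed the adaptor you hoped to release. Your dead control shares that loss, and your 100% hides it. We know this from only one protein, which is why you measure.

Next, skip the anchor and express constitutively active 5-phosphatase IV for around 14 hours, verifying depletion. If localization falls, but holds with inactive enzyme, the lipid probably matters, directly or indirectly.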